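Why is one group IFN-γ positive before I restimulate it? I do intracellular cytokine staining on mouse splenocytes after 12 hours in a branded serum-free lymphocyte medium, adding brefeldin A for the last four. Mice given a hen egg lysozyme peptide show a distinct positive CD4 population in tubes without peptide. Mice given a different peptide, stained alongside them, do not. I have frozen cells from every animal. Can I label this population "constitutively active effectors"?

That label would claim the cells were active in the spleen, when you measured them after 12 hours in a mixture of undisclosed ingredients. Serum-free products can contain albumin and other proteins, and one immunogen can prime cells that react to the medium while another does not. Your quiet group therefore settles nothing.

Thaw cells from both groups and divide each sample in two. Keep half in the branded medium, so that freezing cannot explain any change. Put half in RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and standard pyruvate and penicillin-streptomycin. Leave out serum, albumin and substitutes, including when diluting peptides, and stay within 24 hours. Give each half no peptide, irrelevant peptide and matching peptide, then gate identically.

Calculate matching-peptide minus no-peptide frequencies for each mouse and medium. If the unexplained population reappears only in branded medium and recall holds in RPMI, move everyone to RPMI. If recall vanishes too, check viability and a positive control. Evidence for this effect is thin and comes from ELISPOT, so let your paired tubes decide.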